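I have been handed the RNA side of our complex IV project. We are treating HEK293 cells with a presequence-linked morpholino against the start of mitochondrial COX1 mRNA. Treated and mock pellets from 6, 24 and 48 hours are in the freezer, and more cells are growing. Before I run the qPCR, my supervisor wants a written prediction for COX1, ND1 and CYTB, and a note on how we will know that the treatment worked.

First I must write down the right prediction: COX1 mRNA probably falls quickly and steeply, while ND1 and CYTB hold through 48 hours. Morpholinos do not cleave RNA, but predicting no change on that basis could make me mistake a real response for toxicity.

I will calculate 2^(−ΔΔCt) against a nuclear reference, then against several untargeted mitochondrial transcripts. Selective loss should appear both ways, with mitochondrial DNA unchanged.

Fresh cultures will get a morpholino binding about 200 nucleotides in, which should spare both translation and the message. Isolated mitochondria are no shortcut, because silencing there leaves the RNA level alone.

Can I blame impaired translation? That is the proposed cause, yet ribosome inhibitors lower COX1 mRNA in some labs and raise it or leave it unchanged in others, for unknown reasons. My prediction therefore needs checking in our cells, with thiamphenicol alongside.

To show that the treatment worked, I will label new mitochondrial proteins under emetine. Any later target needs its own measurements, since it could be silenced without losing RNA.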